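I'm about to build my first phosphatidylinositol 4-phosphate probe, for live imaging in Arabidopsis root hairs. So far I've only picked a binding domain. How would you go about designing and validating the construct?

I'd make a simple, weakly expressed fluorescent fusion and a binding-dead twin, then test both in stable lines. The main risk is that the probe sequesters PI4P and disturbs tip growth.

1. Check your domain's bias. The FAPP1 PH domain also binds ARF1, which favors Golgi and trans-Golgi network labeling, whereas P4M from SidM mainly reports the plasma membrane in plants. Request a published PI4P line, such as one of the PIPlines, as a benchmark.

2. Fuse mCitrine or mNeonGreen through a flexible linker of 5 to 15 residues, copying an orientation that has worked for your domain. Build single and tandem versions, since a tandem gives more contrast but competes more with endogenous proteins. Use a published binding mutation for the control.

3. Use the UBQ10 promoter for moderate expression, or EXPA7 for hair specificity. Avoid 35S, and switch to estradiol induction if growth suffers.

4. Check expression by infiltrating Nicotiana benthamiana leaves and imaging two or three days later. Expect plasma membrane labeling, with the mutant in the cytosol and nucleus.

5. Transform by floral dip, screen about 20 T1 plants, and keep three dim, independent lines that segregate as single loci. Allow roughly four to six months to reach T2 imaging.

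6. Compare hair length, shape and growth rate with wild type, and discard lines with short, swollen or branched hairs.

7. Test lipid dependence with 30 to 60 micromolar phenylarsine oxide for up to 30 minutes, alongside a solvent control. Your probe should leave the membrane while a PI(4,5)P2 reporter largely stays. The drug is toxic and not very selective, so confirm with a membrane-targeted Sac1 phosphatase and its inactive version, most easily in leaves.

Image four- or five-day-old seedlings at low laser power, ideally grown in coverslip chambers, because mounting often stops hairs growing. Confirm that each hair is elongating, typically around 1 micrometer per minute, before trusting its pattern.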